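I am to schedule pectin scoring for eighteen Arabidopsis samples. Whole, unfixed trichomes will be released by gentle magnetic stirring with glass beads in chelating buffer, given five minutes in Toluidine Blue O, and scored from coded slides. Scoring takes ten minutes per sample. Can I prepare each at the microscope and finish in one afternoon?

The obvious worry is biased colour calls, but coding covers that. What bothers me is giving undamaged material so little contact with a reagent. A target that is hard to reach reads as scarce. Lysozyme added to intact bacteria probably leaves some wall undigested for that reason, so people purifying envelope complexes digest after lysis.

My unbroken trichomes are probably just as hard to enter. Most would be faint, and I would spend the afternoon undercounting pectin-positive cells.

Five minutes suits vortexed trichomes, but stirred ones need about an hour, so the timetable must change. I'll mix 20 µL of rinsed suspension with 20 µL of 0.02% dye and allow 60 minutes in darkness at room temperature, starting tubes ten minutes apart. Before booking, I'll try contrasting samples at 5, 30, 60 and 120 minutes, and confirm that staining levels off by the hour in each.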